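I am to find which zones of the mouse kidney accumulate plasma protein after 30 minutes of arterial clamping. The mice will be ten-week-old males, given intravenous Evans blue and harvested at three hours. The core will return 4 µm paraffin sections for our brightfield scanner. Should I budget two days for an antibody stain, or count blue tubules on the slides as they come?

Counting blue would mean trusting a colour I know from whole organs to show in a sliver that has been through solvents. A tracer can disappear between those two scales, perhaps because light crosses too little of it, perhaps because processing washes it out. Neither explanation has been tested for this case.

Here the tracer is dye on escaped albumin. In clamped rat kidney it can be invisible in paraffin sections even when the organ is dark blue, while vessels and their red cells keep their colour. That evidence is qualitative, and for mice it gives me only a suspicion. But if it carries over, I would call leaky zones intact, and the blue vessels would persuade me that the method had worked.

So I will spend the two days and map the leak by albumin immunohistochemistry, keeping the dye for gross photographs and for showing where blood returned. I'll start with rabbit anti-albumin at 1:1000 overnight at 4 °C, then peroxidase secondary and DAB, adjusting until nonischemic controls stain only lightly, in vessels and small droplets. Hemoglobin also develops DAB, so I need a peroxidase quench and no-primary slides of injured tissue. On the first blocks I'll compare adjacent unstained sections, where colourless counterparts of brown tubules would confirm my suspicion. For each zone I'll report the percentage of tubules with brown lumens or diffusely brown cytoplasm.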